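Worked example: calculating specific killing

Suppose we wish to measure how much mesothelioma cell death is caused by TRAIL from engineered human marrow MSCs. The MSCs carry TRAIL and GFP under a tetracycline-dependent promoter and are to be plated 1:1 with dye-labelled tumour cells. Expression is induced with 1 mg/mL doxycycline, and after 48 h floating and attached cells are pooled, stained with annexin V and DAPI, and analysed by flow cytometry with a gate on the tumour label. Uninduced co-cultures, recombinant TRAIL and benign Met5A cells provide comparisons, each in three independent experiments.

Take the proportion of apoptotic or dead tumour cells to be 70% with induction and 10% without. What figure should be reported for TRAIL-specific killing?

My starting point is the usual correction for background death: (70 − 10)/(100 − 10), or about 67% of the cells that would otherwise have survived. That attributes everything above background to TRAIL, so I need to ask what else differs between the induced and uninduced wells. Death from handling, labelling and contact with MSCs should largely cancel. Doxycycline cannot cancel, because only the induced wells receive it.

At the usual inducing concentration of around 1 µg/mL, I would expect little direct killing over 48 hours. The stated concentration, however, is 1 mg/mL, roughly 2 mM and a thousand times higher. Doxycycline inhibits mitochondrial translation and commonly impairs mammalian cell growth and survival at tens of micrograms per millilitre. Two days at 1 mg/mL could readily account for most or all of the 60-point increase. It would probably also poison the MSCs, reducing the TRAIL they deliver.

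Do the other comparisons rescue the calculation? Recombinant TRAIL shows whether the tumour cells are sensitive, but not what killed them in these wells. Met5A cells might reveal general toxicity by dying too, but a different cell line cannot supply the background to subtract. Repeating the experiment three times simply repeats the same exposure.

I would therefore report no TRAIL-specific figure from these data. The 67% describes the combined effect of induction and a cytotoxic dose of doxycycline. I would first check whether mg/mL is a unit error or the stock concentration. If the wells really received it, I would repeat at about 0.1–1 µg/mL, including tumour cells with GFP-only or unmodified MSCs at the same doxycycline dose, and confirm the result with a TRAIL-neutralising antibody. Specific killing would then be (induced death − doxycycline-matched control death)/(100 − that control death).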